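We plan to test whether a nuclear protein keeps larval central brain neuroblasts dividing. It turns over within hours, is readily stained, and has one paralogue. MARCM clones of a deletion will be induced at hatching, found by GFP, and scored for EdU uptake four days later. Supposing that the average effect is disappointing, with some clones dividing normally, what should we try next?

Most people would first blame leftover protein, but one that lasts hours will not persist for four days. The less obvious weakness is that membership of the experimental group depends on one signal. If another population can give that signal, the group is inflated and takes on the outsiders' behavior. Counts of dividing myelin precursors in irradiated rat brain suffer in this way, because their marker, NG2, also labels dividing immune cells.

Here the outsiders would be green lineages with a functional gene. They would raise average EdU uptake and suggest that the paralogue compensates, prompting months of needless work on a double mutant.

The central brain does produce them. Its neuroblasts can stop expressing tub-GAL80 without recombining, probably through an epigenetic change, and their heterozygous descendants inherit the label. Neither brightness nor shape gives them away.

The next experiment should therefore repeat the first with a channel reserved for the protein. Assign genotypes with the EdU channel hidden, and never reject a clone for looking normal. Measure background as clones per lobe, counting empty lobes, in unshocked siblings of the same age on the same food. Report how many induced clones fail verification, and turn to the paralogue only if clones lacking the protein still divide.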